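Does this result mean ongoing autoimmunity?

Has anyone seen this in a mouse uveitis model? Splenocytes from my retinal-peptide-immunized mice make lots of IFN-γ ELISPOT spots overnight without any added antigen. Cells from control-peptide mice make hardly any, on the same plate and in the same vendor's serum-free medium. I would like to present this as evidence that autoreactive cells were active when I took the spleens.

You can't tell yet. Serum-free media can contain proteins, and an ingredient may stimulate cells primed by just one immunogen, leaving controls clean. Split each mouse's cells, from both groups, between the vendor's medium and RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics. Run no-peptide, irrelevant-peptide and matching-peptide wells in both for up to 24 hours. If background appears only in the vendor's medium while peptide recall survives in RPMI, it is medium-dependent, and you should use RPMI for everyone. Evidence for this effect is slim, so test it directly.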